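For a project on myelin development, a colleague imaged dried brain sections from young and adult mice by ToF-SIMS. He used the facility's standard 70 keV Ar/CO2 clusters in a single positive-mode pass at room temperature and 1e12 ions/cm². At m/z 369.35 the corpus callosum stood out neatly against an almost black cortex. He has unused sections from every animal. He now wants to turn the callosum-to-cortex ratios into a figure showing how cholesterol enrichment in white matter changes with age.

The almost black cortex is the detail to stop at. Grey matter contains plenty of cholesterol, so its near absence suggests poor sensitivity or matrix suppression, in which the surrounding material reduces ion formation. That weak signal is the denominator of every ratio he plans to plot. Small changes in it could masquerade as a large effect of age.

The beam is the likely cause. Ar/CO2 fragments cholesterol little, but counts also depend on how much material is ejected and ionised. In this kind of acquisition, even 40 keV C60 gives more m/z 369. C60 is an uncertain remedy, though, because it too nearly misses grey matter in some labs. He should do the following before making the figure.

1. He should reimage a spare section with water clusters, keeping positive mode and m/z 369.35. This is the most important change. Water enhances ionisation, shows both tissue types and appears less prone to matrix effects.

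2. He should size the clusters as n = beam energy / (target energy per mass × mean constituent mass). For 70 keV water, 70,000 / (0.20 × 18) is roughly 20,000.

3. He should compare water with Ar/CO2, and C60 if available, on fresh tissue at the same dose. For each beam, he should average yield = counts / (dose × area) over about five areas in cortex and five in corpus callosum. The ranking has limited replication, so he needs his own measure of the gap.

4. He should confirm that cholesterol appears throughout sections of both ages. If water reveals the cortex, the earlier darkness came from the measurement.

5. He should check the callosum-to-cortex ratios against independently measured concentrations, for example from extracts of dissected tissue.

If they agree, he can acquire the whole age series with water and plot enrichment. Otherwise, the values should be reported only as ion signal ratios.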